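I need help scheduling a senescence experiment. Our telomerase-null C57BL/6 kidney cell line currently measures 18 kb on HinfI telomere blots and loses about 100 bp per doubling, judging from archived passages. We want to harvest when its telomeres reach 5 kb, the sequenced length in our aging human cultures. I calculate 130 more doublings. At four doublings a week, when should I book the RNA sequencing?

A telomere blot sizes everything between the last restriction site and the chromosome tip. With HinfI in this strain, that includes around 10 kb of subtelomere, whereas your sequenced target counts repeats alone. You therefore have approximately 8 kb of repeats, and the wait is (18 − 10 − 5)/0.1, or about 30 doublings. That is seven or eight weeks. The repeats would run out before doubling 130.

Measure the offset before booking, because each kilobase of error shifts harvest by ten doublings, and a larger offset could mean you are already there. Run widely spaced archived passages together, loading equal amounts quantified fluorometrically after digestion. Probe the denatured DNA and convert background-subtracted intensities ODᵢ at lengths Lᵢ into I = ΣODᵢ and M = I/Σ(ODᵢ/Lᵢ). Fit M = S + kI, confirm linearity, and replace 10 with the intercept S. Check the short passages on a constant-field 0.7% gel too.

Your shortening rate stands, since the offset cancels in differences. Freeze pellets from now on, and confirm the harvest length by nanopore sequencing.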